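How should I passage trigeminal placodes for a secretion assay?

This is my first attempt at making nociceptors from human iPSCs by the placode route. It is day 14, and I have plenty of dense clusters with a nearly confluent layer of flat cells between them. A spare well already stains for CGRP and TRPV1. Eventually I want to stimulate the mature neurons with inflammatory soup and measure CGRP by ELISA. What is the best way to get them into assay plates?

Most people would pick out the clusters to get the cleanest possible neurons. Unfortunately, isolated placodes lose their CGRP and mature into non-peptidergic nociceptors. The flat cells apparently provide something, still unidentified, that preserves the fate you need. Your early staining would look the same whichever way the cells were headed. Skipping the passage preserves CGRP but lets the dish overgrow, so move both populations together.

1. Have Matrigel-coated plates ready for tomorrow.
2. Prepare medium with N2 and B27 without vitamin A, adding BDNF to 20 ng/mL, ascorbic acid to 0.2 mM and forskolin to 2 µM. Cells tend to survive better with Matrigel plus forskolin than on polyornithine/laminin.
3. Use Accutase to lift everything, including all the flat cells. Judge the digestion by microscope and pipette gently until you have single cells.
4. Count the whole suspension and seed 200,000 cells/cm². For example, a 1.9 cm² well takes 380,000 cells.
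5. Grow them to at least day 55 of differentiation. Resist tidying the wells with antimitotics or sorting unless you have tested the consequences.
6. Stain a mature well for CGRP together with a neuronal marker. Most neurons should have it, whereas lingering RUNX1 and RET without CGRP signal the other fate. Expect around half to respond to 10 µM capsaicin.
7. Give soup or vehicle for 24 hours, run the ELISA and divide the first value by the second. A working culture should give a ratio of roughly three to five. Keep forskolin the same in both, as it stimulates release itself.
8. Run two further controls. Four hours in 80 mM KCl should trigger release, and 10 µM sumatriptan, given an hour beforehand and throughout stimulation, should blunt the evoked response.

This has not been widely validated, so complete those checks on your line before scaling up. It is also not established for dorsal root ganglion neurons made through neural crest.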